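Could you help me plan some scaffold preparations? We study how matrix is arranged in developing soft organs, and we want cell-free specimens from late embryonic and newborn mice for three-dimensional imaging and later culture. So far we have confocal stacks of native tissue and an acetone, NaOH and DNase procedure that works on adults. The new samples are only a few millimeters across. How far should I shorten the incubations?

Shorten them, but stabilize the tissue first. Immature matrix can collapse when its cells leave, even in brief, dilute alkali.

Put each freshly dissected organ in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. This carbodiimide links matrix carboxyl groups to amines while the cells still hold everything in position. It is thought to stay outside intact cells, so it must precede the acetone. Keep Tris and EDTA out of the solution.

For newborn tissue, follow with 2 hours of acetone, changed halfway, then 10 mM NaOH until transparent, roughly 20 minutes, and about 500 U of DNase I for 2 hours at 37°C. Around embryonic day 14, use about 30, 8 and 30 minutes. Agitate throughout and rinse with ultrapure water after each treatment. Wash for three days in PBS with penicillin and streptomycin, then give 4 hours in medium.

The support for this is qualitative imaging of mouse pancreas. For each organ, compare native tissue with scaffolds made with and without EDC, looking for open spaces, continuous laminin, and loss of nuclei and E-cadherin.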